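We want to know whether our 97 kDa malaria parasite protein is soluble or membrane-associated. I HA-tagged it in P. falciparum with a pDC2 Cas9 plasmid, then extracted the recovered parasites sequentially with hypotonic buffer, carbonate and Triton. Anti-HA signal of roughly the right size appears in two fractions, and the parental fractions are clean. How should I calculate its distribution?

Identify the signal first. Check whether your plasmid encodes HA-tagged Cas9, which can persist and give bands near 168 kDa and, presumably through breakdown, 95 kDa. Parental fractions cannot expose these.

If it does, fractionate stage-matched parasites expressing that Cas9 as their only HA protein, confirming their 168 kDa band. Compare fractions on a long gel and measure only the band missing from both controls. With equal cell equivalents loaded, divide each fraction's intensity by the total. If the bands merge, switch to an antibody against your protein.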